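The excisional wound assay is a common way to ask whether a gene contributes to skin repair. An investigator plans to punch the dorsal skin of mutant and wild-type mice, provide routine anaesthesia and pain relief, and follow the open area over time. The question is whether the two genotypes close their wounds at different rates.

Bupivacaine injected at the wound slows early closure and can conceal a genotype difference despite uniform dosing. This is known for transglutaminase 2 comparisons in adult male 129 mice and should be considered possible elsewhere. Laboratories' results differ, so randomise wild types to drug or saline alongside the main experiment. An early lag signals a masking risk.

For the genotype comparison itself, substitute sterile 0.9% saline and wound matched groups concurrently under general anaesthesia, with identical veterinarian-agreed analgesia. Measure daily and blind, divide by initial area, and compare area under the curve for days 0–5 before dismissing the gene.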